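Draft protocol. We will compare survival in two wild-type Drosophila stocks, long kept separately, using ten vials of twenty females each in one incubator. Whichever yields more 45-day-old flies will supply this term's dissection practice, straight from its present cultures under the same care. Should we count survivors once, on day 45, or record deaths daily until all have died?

Comments. Unequal crowding is the usual objection, but every vial starts with twenty flies.

A subtler issue is that old stocks have hidden handicaps, which get mistaken for the biology being compared. Some cultured fly cells, for instance, move clock proteins into the nucleus slowly, probably for want of a transport factor, and the lag passes for timekeeping. Here, unnoticed Nora virus could shorten one stock's life. That misleads when the gap is attributed to genes, but you only want to know which cultures deliver more old flies. Any infection is part of that yield, and a single count measures it.

1. Set up three independent cohorts from the cultures as they are.
2. Flip both stocks on the usual schedule.
3. Count survivors on day 45.
4. Choose the better yielder, and divide the number needed by its surviving fraction to size your collection.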